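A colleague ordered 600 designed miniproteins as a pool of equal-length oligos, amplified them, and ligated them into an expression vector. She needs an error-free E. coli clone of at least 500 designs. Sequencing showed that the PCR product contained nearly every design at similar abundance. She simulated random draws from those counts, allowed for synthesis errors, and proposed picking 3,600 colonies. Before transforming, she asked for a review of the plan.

Her simulation gives a best case. She will pick from colonies, and ligation, transformation and plating can severely skew a balanced pool, even when inserts share their length and ends. Forecasts from PCR product may overshoot by roughly 10 to 45 percentage points, and extra picking barely recovers designs depleted during cloning. Until she has measured the transformants, she should allow for getting only about 300 designs. Evidence for that allowance is thin, and some pools clone evenly, so her own plates should decide.

I recommend these steps, of which the second matters most.

1. Estimate the number of independent transformants and aim for far more than 3,600. Keep liquid outgrowth short, since sibling cells add no diversity.

2. Scrape representative plates carrying many more colonies than the planned pick, and sequence their plasmids with minimal amplification. Save other plates from that transformation for picking.

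3. Downsample the plasmid and PCR reads to equal totals and compare them. Weak correlation, missing designs and a higher Gini coefficient, which measures inequality, indicate skew.

4. Sequence a few dozen clones individually to estimate u, the fraction of picks that are pure and readable, and q, the sequence-perfect fraction. This pilot is too small to establish coverage.

5. For each design, calculate 1 − (1 − u·p·q)^N, where p is its frequency in the scrape and N is the number of picks. Average over all 600, counting undetected designs as zeros.

6. Choose the N at which that average reaches 500/600. If the curve flattens below this, reclone independently or resynthesize the missing designs as a smaller pool.

7. Pick in batches and plot distinct perfect designs against colonies picked. Revise the forecast if discoveries lag, and stop when finding another design costs more than remaking it.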